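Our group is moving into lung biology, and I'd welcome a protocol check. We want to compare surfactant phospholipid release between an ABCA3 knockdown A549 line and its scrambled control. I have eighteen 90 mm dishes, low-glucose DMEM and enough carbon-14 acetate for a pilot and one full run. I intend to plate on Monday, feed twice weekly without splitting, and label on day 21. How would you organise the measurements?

The customary three-week wait is meant to allow differentiation, but it misses the productive period. Even your control would secrete poorly, potentially masking the knockdown's effect. Protein-normalised secretion crests around day 7, and phosphatidylglycerol production fades until hardly any remains at day 25. Don't be reassured by quiescence, fat stores or recovering surfactant protein A, which come with weakened respiration and extensive death.

Start each dish with 200,000 cells in your DMEM with 10% serum, keeping your feeding routine. Five days later, replace it with serum-free medium carrying 0.5 µCi/mL labelled acetate, then harvest 48 hours afterwards. Your readout is extracted lipid counts per millilitre of medium, times its volume, over cell protein. Run the cellular lipids on thin-layer plates, adding a day 2–4 labelling if phosphatidylglycerol is important. Keep nonradioactive wells of both lines for annexin V and propidium iodide, because unequal death could mimic unequal release.

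Day 7 is an estimate from sparse evidence, so spend your pilot on days 4, 7 and 10.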